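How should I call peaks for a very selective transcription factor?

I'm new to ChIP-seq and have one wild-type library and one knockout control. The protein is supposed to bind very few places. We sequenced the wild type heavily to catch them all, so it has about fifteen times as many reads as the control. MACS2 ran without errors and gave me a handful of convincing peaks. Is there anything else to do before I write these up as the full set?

**Best answer**

Yes, rerun it on random portions of your ChIP reads, each about the size of the control. MACS2 does adjust for depth, but that adjustment doesn't behave like actually having fewer reads. With data like yours, you could be seeing only about half the peaks. The reason is unsettled. Duplicate removal may cap narrow peaks while background keeps accumulating.

1. Get the fragment length, L, from strand cross-correlation.
2. Make about five subsets before deduplicating, aiming for 1 to 1.5 times the control's depth. The fraction is target reads divided by total reads, so a tenth suits you. Use `samtools view -b -s 1.1`, changing the seed before the decimal point each time.
3. Call every subset against the knockout at the default q-value of 0.05. If your original run has fewer peaks, don't use it as your confident list.
4. Make loose calls on each subset with `-p 0.001 --scale-to large --nomodel --extsize L`. Older releases need `--to-large` and a shift size of L/2. You'll get hundreds of candidates or more, most of them noise.
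5. Put each pair of loose lists through irreproducible discovery rate analysis, and keep whatever consistently passes 0.01.
6. Check the survivors against step 3. If they agree, your list probably isn't short merely because the cutoff was strict. If not, try different depths and see whether it settles.
7. Look at ChIP and knockout coverage near related genes, since weak sites can still slip through. Report those separately.

The subsets all carry the same library artifacts, so you still need a biological replicate or ChIP-qPCR against the knockout. Don't worry if the fraction of reads in peaks is below 1% or the normalized strand coefficient is below 1.05. Relative strand correlation tells you more for a sparse binder.

This advice rests on one factor and an old MACS2 release, which makes your comparison in step 3 important. For balanced libraries, broad marks or thousands of sites, subsampling may just reduce sensitivity.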